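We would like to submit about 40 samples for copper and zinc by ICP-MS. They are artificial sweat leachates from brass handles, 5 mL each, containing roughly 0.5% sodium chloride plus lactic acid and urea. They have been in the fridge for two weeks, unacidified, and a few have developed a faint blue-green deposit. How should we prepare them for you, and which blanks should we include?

Please acidify them in their original tubes, without filtering or decanting, because the deposit is probably a copper salt and metal will also have stuck to the walls.

With any brass removed, add 100 µL of concentrated trace-metal-grade nitric acid to every 5 mL sample, mix and leave overnight. If a deposit persists, add another 100 µL and flag that tube. Record all additions.

Include three blanks of sweat taken through the procedure without brass, one of unused sweat and one of pure water, all with the same tubes and acid. If you kept no procedural blanks, make them now and label them as fresh.

Send about 50 mL of spare sweat for matrix matching and spikes, plus any expected concentrations. Leave the dilution to us, as sodium interferes with copper-63 and we'll need to allow for it.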